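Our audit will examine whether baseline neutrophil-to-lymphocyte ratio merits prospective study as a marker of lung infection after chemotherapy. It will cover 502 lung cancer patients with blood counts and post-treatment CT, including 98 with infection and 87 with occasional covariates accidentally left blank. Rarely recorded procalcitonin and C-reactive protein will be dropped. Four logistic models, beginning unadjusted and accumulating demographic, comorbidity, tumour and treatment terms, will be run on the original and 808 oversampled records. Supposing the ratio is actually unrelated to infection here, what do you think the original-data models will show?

I'm looking for any step that could manufacture an association where none exists. The blood count comes before chemotherapy, so that treatment cannot have altered it. Requiring a CT selects the patients, which matters for generalizing, but the supposition is that the ratio and infection are unrelated in this group. Dropping procalcitonin and C-reactive protein removes two columns without changing anyone's ratio or outcome.

The blanks deserve a closer look, since 87 of 502 is about 17%. Could keeping those patients distort the estimate? To matter much, the gaps would need to track both the ratio and infection, or be filled in a way that links them. Occasional accidental omissions give me no reason to expect either. The unadjusted model doesn't use those covariates at all. If the software drops incomplete records from the adjusted models, I still have at least 415 patients and roughly 81 infections, which widens the intervals by around 10%. Sensible imputation is also unlikely to create a signal.

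Then there is the oversampling. The total of 808 looks like 404 uninfected patients plus 98 infected patients expanded to 404. Besides balancing the classes, that makes copied or synthetic records count as independent people, so a chance wobble can look significant. It is a real problem for those fits, but it never touches the original data. The accumulating covariates do, and with 80 to 98 events the fullest model may be noisier, though with no particular push toward a positive association.

I expect all four original-data models to give odds ratios near 1, with confidence intervals spanning 1 and probably widening somewhat with adjustment. Each has roughly the usual 5% chance of a false positive, and they will tend to agree because they share patients. I would base the decision on those models, and would not treat significance appearing only after oversampling as grounds for a prospective study.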